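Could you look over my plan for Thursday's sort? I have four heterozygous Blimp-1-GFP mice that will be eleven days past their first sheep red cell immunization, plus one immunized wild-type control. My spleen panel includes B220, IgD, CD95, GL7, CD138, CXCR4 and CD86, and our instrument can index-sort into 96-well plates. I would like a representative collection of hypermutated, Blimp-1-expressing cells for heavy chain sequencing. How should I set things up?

The usual choice is to take GFP-positive cells from the GL7-positive germinal center gate. That favors early differentiation stages and misses a mutated population, because cells appear to lose GL7 as Blimp-1 rises. Removing the GL7 requirement altogether lets in dim, mostly germline cells. You need to judge both signals together.

1. Gate B220-positive, IgD-low, CD95-positive cells at every GL7 level, then display GL7 against GFP.
2. Use the wild-type mouse's germinal center cells to define GFP detection. Split the positive range, about 1.5 to 2 logs, into dim and bright. CD138 sits mainly on bright cells and helps locate the division.
3. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. The last group is the one you would otherwise lose.
4. Reject GL7-negative dim cells, which are probably extrafollicular. Reject conventional B220-intermediate, CD138-positive plasma cells too, since they are mostly unmutated now.
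5. Do not exclude on CD138 alone, as late germinal center cells express it. Use indexed B220, CD95 and CD138 values to refine the border with plasma cells.
6. Leave CXCR4 and CD86 out of the gating. Dim cells occupy both light and dark zone gates, and bright cells can lie outside either.
7. Sort directly for PCR, because bright cells clone poorly on feeders.
8. Sequence a few cells from every fraction, including rejected ones. Add follicular B cells for background error and GFP-negative germinal center cells as the mutated reference.
9. Keep in-frame sequences without premature stops. Using only bases of quality 30 or higher, calculate mutation load as 100 × germline mismatches ÷ bases assessed. Retain fractions in which most cells exceed background.

Do not skip the sequencing check, since support for these gates is limited, especially for rejecting GL7-negative dim cells. Your own samples must also tell you how many cells a strict GL7 gate loses.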